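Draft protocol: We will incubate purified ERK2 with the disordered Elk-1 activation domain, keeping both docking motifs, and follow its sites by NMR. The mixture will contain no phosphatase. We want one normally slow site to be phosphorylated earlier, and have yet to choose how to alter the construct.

Comments: Phosphate removal could distort the apparent order, but nothing in this mixture removes it.

The natural approach is relocation along the tether, which fails wherever local sequence outweighs position. With JNK1, for example, flanks and the preference for serine over threonine dominate at about 13 to 43 residues downstream, and position chiefly penalises upstream sites. But you are using ERK2 with Elk-1, where position relative to the docking motifs does govern rates. Relocation is appropriate. Findings on such rules differ among labs, so check the outcome in your planned time course.

1. Exchange the slow site's segment with one at a fast position.
2. Run parent and variant under identical conditions.
3. Compare all sites, since they compete, and confirm that yours fills earlier.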